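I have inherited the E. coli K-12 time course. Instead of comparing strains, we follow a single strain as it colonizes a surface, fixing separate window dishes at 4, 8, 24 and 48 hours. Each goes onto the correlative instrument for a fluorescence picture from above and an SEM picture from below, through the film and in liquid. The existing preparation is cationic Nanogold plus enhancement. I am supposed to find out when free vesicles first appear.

An onset time means little if I can barely see vesicles at any age. Gold reveals cells and filaments but probably puts too little metal on anything so small, so I could date the onset late or miss it. Identical preparation across time points won't rescue that. I need to stain the membranes themselves.

I'll take the fluorescence pictures first, since osmium quenches fluorescence. After the gold steps, I'll move to the hood and rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. That buffer also carries my first stain, 2% osmium tetroxide with 1.5% potassium ferricyanide, for 20 minutes. Next come filtered 1% thiocarbohydrazide for 20 minutes, 2% aqueous osmium tetroxide for 30, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes, each followed by water washes. I'll image under 10 mg/mL glucose.

I can't assume good detection in K-12, so I'll try purified vesicles with and without counterstain, alongside stained medium. My onset will apply only to vesicles retained near the film.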